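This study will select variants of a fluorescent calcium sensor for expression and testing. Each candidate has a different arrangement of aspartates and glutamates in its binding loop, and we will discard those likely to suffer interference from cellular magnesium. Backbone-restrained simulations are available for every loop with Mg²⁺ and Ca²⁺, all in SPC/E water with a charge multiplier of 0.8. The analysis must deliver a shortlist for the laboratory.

Oxygen-coordinated Ca²⁺ appears to keep more of its charge than Mg²⁺ does. A common multiplier of 0.8 can therefore underbind calcium, tilting a single carboxylate toward magnesium by approximately 3 kJ/mol. Screening the existing data could discard good sensors, so separate calibration of the ions will precede selection.

1. We will simulate each ion with acetate by well-tempered metadynamics, biasing the ion–carboxyl carbon distance and, because dehydration is slow, the water coordination number. Switching radii will reproduce bulk coordination of six for Mg²⁺ and seven for Ca²⁺.

2. Reweighted bound and unbound populations, Pb and Pu, will give ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Vu denotes accessible unbound volume. Activity coefficients will follow log₁₀γ ≈ −0.52z²√I for charge z at low ionic strength I.

3. We will define binding by an ion–carbon distance below 0.4 nm and test wider cutoffs, since measurements may include solvent-shared pairs.

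4. Multipliers will start at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, applied to both ion and partner in neutral boxes. We will adjust each until acetate binding falls within its experimental range, checking that ion–oxygen distances stay near 0.21 and 0.23 nm, respectively. No variant will be ranked before both ions pass.

5. Every loop will be rerun with the calibrated parameters, biasing the distance to each carboxyl carbon. Its selectivity will be tabulated beside acetate's and attributed to the loop only when clearly larger. We will not correct old results by counting carboxylates, because the bias may not be additive.

6. We will repeat each calculation in a second backbone conformation, as site width can shift magnesium binding by several kJ/mol.

The calcium multiplier rests on limited acetate evidence and is unvalidated for protein affinities. Candidates within about 2 kJ/mol will therefore be treated as tied, and titrations will decide between them.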